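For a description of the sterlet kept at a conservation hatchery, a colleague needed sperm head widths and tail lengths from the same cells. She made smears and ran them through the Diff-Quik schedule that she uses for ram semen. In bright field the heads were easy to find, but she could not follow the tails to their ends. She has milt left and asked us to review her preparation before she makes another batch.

Most people would first lengthen the dips. In Russian sturgeon, however, Diff-Quik swells even fixed heads, and longer staining worsens this while giving only faint tails. Sterlet may respond similarly, so she should try Spermac. She should fix for 5 minutes, dry for 15 minutes at 37 °C, and stain for 1 minute each in A, B and C, rinsing with tap water after each. Because this recipe comes from another species, she must compare stained heads with unstained sterlet cells, and confirm that tail tips show, before trusting any dimensions.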